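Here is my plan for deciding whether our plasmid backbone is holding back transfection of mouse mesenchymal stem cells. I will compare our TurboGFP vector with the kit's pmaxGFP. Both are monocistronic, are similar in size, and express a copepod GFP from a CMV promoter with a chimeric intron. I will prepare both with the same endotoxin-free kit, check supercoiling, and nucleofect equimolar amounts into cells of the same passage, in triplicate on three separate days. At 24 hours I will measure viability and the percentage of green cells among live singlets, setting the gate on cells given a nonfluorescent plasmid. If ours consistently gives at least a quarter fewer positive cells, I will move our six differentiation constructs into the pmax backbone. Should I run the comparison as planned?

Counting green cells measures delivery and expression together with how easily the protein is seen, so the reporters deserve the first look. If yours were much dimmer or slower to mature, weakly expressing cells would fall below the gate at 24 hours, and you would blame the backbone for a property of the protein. Does their shared copepod origin remove that worry? Nothing in your plan could settle this, but it has been found experimentally that TurboGFP can give dimmer cells and fewer positives than the kit's GFP, even from the same vector. The kit protein aggregates and TurboGFP does not, although that has not been shown to be the reason. The evidence is narrow, so I cannot give you a correction factor for your cells.

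This matters because your differentiation inserts would replace the GFP, and any advantage belonging to that protein would be lost in the cloning. Recording intensity would not separate the causes, since a weaker vector and a less visible reporter both make cells dimmer.

I would change the comparison by building one more plasmid, the pmax backbone carrying your exact TurboGFP insert and start context. Run it beside the other two under the conditions you describe, and apply your threshold only to the pair that share TurboGFP. If yours still gives a quarter fewer positives, the move is justified. If those two match and both trail pmaxGFP, the gap belongs to the reporter, and your constructs can stay where they are.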